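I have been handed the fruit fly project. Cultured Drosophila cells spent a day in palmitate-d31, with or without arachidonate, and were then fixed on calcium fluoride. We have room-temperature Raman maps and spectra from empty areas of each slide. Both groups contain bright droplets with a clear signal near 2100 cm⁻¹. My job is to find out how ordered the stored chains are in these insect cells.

My choice of standards will matter more than any fitting detail. Palmitic acid-d31 in oleic acid seems natural, but palmitate-loaded droplets can have a narrow, low-wavenumber band that those blends fail to reproduce. They probably mix incompletely, and using only the liquid, oleic-rich ones would leave me without an ordered reference.

I will use the phospholipids DPPC-d62 and unlabeled DOPC, although droplets are mostly neutral lipid. This pair spans nearly the whole cellular range, with palmitate-loaded droplets close to pure DPPC-d62. Its support comes from fixed HeLa cells, so I must check it in fly cells.

1. I will mix the lipids in chloroform at x = DOPC/DPPC-d62 from 0 to 8 in steps of 0.5, dry spots on calcium fluoride, and measure about ten positions each at room temperature.
2. I will check that positions agree and overlay droplets from both treatments, using my replicates to decide what counts as a match.
3. I will crop the standards to 2000–2300 cm⁻¹, remove the slope and normalize. Regressing intensity on x at each wavenumber, with piecewise cubic Hermite polynomials and knots at 0, 2, 4, 6 and 8, gives a continuous reference y(x).
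4. After masking weak pixels, I will fit spectra by least squares to αy(x) + βb + γν + δ. Here b is measured background, ν is wavenumber, and α and β are nonnegative.
5. I will inspect residuals, especially at zero. Any droplet peaking below pure DPPC-d62 gets reported as out of range, since the fit probably overstates its disorder.

The resulting x is an index of order and does not give composition or viscosity. I could convert it to a gauche/trans ratio by simulating matching bilayers, assuming conformation dominates band shape. That ratio levels off, so I will make little of differences at high x.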